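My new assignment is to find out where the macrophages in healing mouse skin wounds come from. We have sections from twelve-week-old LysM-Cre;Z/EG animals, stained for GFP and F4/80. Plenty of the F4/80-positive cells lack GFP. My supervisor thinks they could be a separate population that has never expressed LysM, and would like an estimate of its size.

The natural first move is to count the dark cells and confirm them with another myeloid driver. But if I keep Z/EG, I keep its failures. With either P0-Cre or Wnt1-Cre, CAG-CAT-EGFP can leave postnatal olfactory neurons blank among labelled cells, though ROSA26-lacZ picks some up with P0-Cre. That picture is not consistent across labs, and I need to check what applies in wounds.

My priority is therefore to cross LysM-Cre to ROSA26-YFP, changing both promoter and locus. I will also recombine each reporter in the germline and measure the labelled share of F4/80-positive wound cells at twelve weeks, with antibody thresholds set on Cre-negative skin. Anything far short of 100% makes negatives uninformative.

Even a perfect score leaves timing untested. In blood, Z/EG can respond well to early Cre yet remain unrecombined when Cre arrives later. I therefore also need a control Cre known to act during myeloid differentiation. I will estimate the population only with a reporter that passes both the timing and expression checks.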